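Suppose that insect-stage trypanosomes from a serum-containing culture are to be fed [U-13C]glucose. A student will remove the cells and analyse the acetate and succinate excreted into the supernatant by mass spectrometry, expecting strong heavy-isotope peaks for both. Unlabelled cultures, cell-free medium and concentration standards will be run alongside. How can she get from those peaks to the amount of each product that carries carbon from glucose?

Each peak reflects the number of molecules of that mass. Assuming that labelled and unlabelled forms respond equally, the labelled fraction is their labelled signal divided by their total signal, after natural-abundance correction. Therefore, labelled amount = fraction × concentration × volume.

This fails when the labelled signal cannot be distinguished from background, as happens with cellular fatty acids in serum-grown procyclic trypanosomes, where incorporation is measured with 14C. Excreted acetate and succinate label clearly and are measured separately from those lipids. She should use 13C as planned and apply the formula to each product.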